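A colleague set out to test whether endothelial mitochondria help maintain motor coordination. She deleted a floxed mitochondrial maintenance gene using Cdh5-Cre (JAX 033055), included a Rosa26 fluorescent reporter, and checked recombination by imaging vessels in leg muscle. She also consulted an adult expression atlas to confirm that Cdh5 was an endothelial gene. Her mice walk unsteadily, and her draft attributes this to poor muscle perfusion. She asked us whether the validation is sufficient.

The validation omits the neurons that report limb position. This strain recombines in almost every lumbar dorsal root and nodose ganglion neuron, so unsteady walking could reflect gene loss in sensory cells. An adult atlas cannot exclude that possibility. Cdh5 is probably expressed briefly in their embryonic precursors, and the deletion would last for life.

She should section dorsal root ganglia from several untreated adults, stain for NeuN and CD31, and calculate the proportion of neurons expressing the reporter. Vessels provide the positive control, and reporter-negative littermates define background. Sympathetic ganglia are no substitute, since stellate neurons are spared. She should also test neuronal loss of her target directly, because the pattern is known from one Rosa26 allele and other loci may recombine less readily.

The most important step is to delete the same gene with Tie2-Cre (JAX 008863), which spares dorsal root neurons, and confirm endothelial deletion in both crosses. Unsteadiness confined to the Cdh5 cross would implicate neurons, although vessels might contribute. Unsteadiness in both would point toward endothelium or the blood lineages that both drivers target.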